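When part of an activity suffices for maximum output, replication cannot reveal loss of the rest. A bacterial signalling enzyme, for example, may be severely weakened by mutation yet switch its cellular reporter fully in every repeat, so that the altered residue appears unimportant until the enzyme is assayed directly.

A mildly impaired bacterium may also kill injected insects as reliably as its parent, probably because it still overpowers them. The difference appears at a dose that lets a few survive the parent.

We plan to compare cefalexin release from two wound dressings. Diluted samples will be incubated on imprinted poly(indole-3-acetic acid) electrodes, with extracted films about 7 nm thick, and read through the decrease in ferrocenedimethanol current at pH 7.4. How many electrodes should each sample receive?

Any such calculation assumes that the output is off its plateau. Here current is the reporter, and bound drug the impairment it probably has enough reserve to absorb. Both dressings would seem to release almost nothing, however many electrodes were used.

Settle the probe first. Although the unextracted film blocks ferrocenedimethanol and hexaammineruthenium, the extracted film hinders them too little to report binding. Ferricyanide's suppressed current is what makes it useful. Run a pilot in 10 mM ferricyanide, verifying that extracted peaks remain below bare. Calibrate over 10–1000 nM with fresh films and non-imprinted controls, and calculate replication from that slope and scatter.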